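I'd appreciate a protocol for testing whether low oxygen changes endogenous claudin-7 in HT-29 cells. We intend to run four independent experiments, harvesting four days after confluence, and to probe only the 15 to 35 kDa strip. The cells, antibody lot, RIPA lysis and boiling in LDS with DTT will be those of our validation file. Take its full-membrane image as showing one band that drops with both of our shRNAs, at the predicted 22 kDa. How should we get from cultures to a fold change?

Your strip is fine. An endogenous claudin can run well above its predicted mass, which matters when the only guide to its position is a calculation or a transfected lysate. In your case, the full-membrane knockdown image identifies the band in the same cells, with the same antibody and preparation, so you can go straight to the comparison.

1. For each experiment, seed paired cultures at equal density. Move one to low oxygen for your chosen interval, timing the exposure so that both are harvested four days after confluence.

2. Rinse with cold PBS and lyse promptly on ice in RIPA buffer containing protease and phosphatase inhibitors. Clear the lysates and measure their protein concentrations.

3. Boil in LDS buffer with DTT, using the time and concentration in your validation file.

4. Load equal amounts, such as 20 μg per lane, within the linear range of your detection. Keep each pair on the same gel and include a prestained ladder.

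5. Transfer, stain the membrane for total protein, and image the stain for normalization.

6. Cut out the 15 to 35 kDa strip. Block it, incubate it with the claudin-7 antibody at your established dilution, wash, and apply the secondary antibody. Wash again and collect an unsaturated image.

7. Measure the 22 kDa band in each lane, subtract the local background, and divide by that lane's total protein signal.

8. Within each experiment, divide the normalized low-oxygen value by the normalized control value. Take the base-2 logarithm of each of the four ratios, and calculate their mean and its 95% confidence interval.

Raise 2 to the power of that mean and of each confidence limit, and report the result as the fold change in claudin-7, with the four individual ratios plotted beside it.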